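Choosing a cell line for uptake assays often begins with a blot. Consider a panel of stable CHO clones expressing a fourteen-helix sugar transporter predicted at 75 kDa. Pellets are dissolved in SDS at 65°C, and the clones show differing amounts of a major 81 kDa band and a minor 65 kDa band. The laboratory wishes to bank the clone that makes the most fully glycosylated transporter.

The telling detail is that a fourteen-helix protein was heated in SDS. Even 65°C can convert most of such a protein into a discrete aggregate roughly a quarter above the monomer, where it resembles a glycoform. The actual glycosylated monomer may migrate below prediction.

Before selecting clones, solubilize membranes in 1% dodecyl maltoside overnight at 4°C. Incubate the cleared extract in reducing SDS buffer overnight at room temperature, then run it beside heated material. A band enriched by harsh preparation at a lower band's expense is probably artifactual. Spacing may differ between proteins, so identify the monomer this way and score clones from gentle extracts.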